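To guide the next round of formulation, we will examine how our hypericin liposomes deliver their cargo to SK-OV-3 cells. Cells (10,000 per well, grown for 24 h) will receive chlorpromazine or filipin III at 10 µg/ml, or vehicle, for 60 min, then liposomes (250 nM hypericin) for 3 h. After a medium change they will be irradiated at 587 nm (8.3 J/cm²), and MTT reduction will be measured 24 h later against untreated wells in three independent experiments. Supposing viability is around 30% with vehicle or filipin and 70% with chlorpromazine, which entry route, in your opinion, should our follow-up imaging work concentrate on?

If the imaging eventually showed that we had chased the wrong route, the likeliest culprit would be the step between uptake and death. MTT reports the outcome of photodamage, so chlorpromazine could protect cells without keeping hypericin out, and even clean dark controls would miss that. Phenothiazines can act as antioxidants, and this one accumulates in membranes and lysosomes. However, on a rough exponential survival model, going from 30% to 70% viability requires about a threefold fall in effective dose. That is a lot to ask of residual drug after a medium change, whereas roughly 30 µM chlorpromazine is a usual concentration for inhibiting clathrin-mediated uptake. It also absorbs essentially nothing at 587 nm, so it cannot shade the hypericin, and its own toxicity would shrink the apparent rescue.

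Another blind spot is that hypericin can leave the bilayer and reach cells through serum proteins or membrane contact, without the liposome entering. That could well explain some of the remaining killing. But if passive transfer dominated, I would not expect such a large rescue by chlorpromazine, and uptake on lipoproteins would itself be largely clathrin-dependent.

Finally, filipin might have been ineffective, because its action is reversible and cholesterol in serum or liposomes can bind it. This weakens the exclusion of caveolae, but it doesn't explain away the chlorpromazine result, which already accounts for roughly two thirds of the effective dose.

I would concentrate the imaging on clathrin-mediated endocytosis and the subsequent endosomal traffic. Follow hypericin and a separate, non-exchangeable lipid label, looking for overlap with clathrin or transferrin in the first minutes, then with early endosomes and lysosomes over the 3 h. Include chlorpromazine-treated cells, where I expect clearly less internal hypericin, and keep illumination low so that imaging doesn't itself rupture the vesicles.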